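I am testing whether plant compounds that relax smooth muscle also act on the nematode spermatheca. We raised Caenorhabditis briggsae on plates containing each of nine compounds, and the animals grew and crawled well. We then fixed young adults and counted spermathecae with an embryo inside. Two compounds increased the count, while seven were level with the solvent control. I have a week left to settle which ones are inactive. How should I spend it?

Most people would first count more worms, but that may not help. Crawling may squeeze embryos out of a weakened spermatheca and keep occupancy normal. The evidence is limited and comes from C. elegans, so check directly in your species. Advance the two hits, and spend the week filming first ovulations in bead-immobilized animals, aiming for ten per remaining compound. Follow each until exit or for 30 minutes, and score unfinished transits as failures. Identically mounted solvent controls should almost always succeed. Call a compound inactive at this dose only if completion and timing also look normal, and leave unfilmed compounds unresolved.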